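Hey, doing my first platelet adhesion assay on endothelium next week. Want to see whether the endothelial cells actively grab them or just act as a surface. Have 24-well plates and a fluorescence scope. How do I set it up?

Compare live with lightly fixed endothelium, each resting and activated. Fixed cells keep many adhesion molecules but cannot respond, so activating before fixation helps separate displaying a sticky surface from doing something during contact.

1. Seed about 100,000 cells per gelatin-coated well, assuming HUVECs, and grow to full confluence over two to three days. Plan triplicates, plus coating-only wells.
2. Prepare platelets that day. Spin citrated blood at 200 g for 15 minutes without the brake, then spin the platelet-rich plasma at 800 g for 10 minutes with 1 µM PGE1.
3. Label with 2 µM calcein-AM for 30 minutes, wash with PGE1 present, and resuspend in Tyrode's without it at 100 million per mL. Rest them for 30 minutes at room temperature, and restore calcium just before use.
4. Activate half the wells with 100 µM histamine for 10 minutes to release von Willebrand factor, then rinse. For an inflammatory model, use 10 ng/mL TNF for four to six hours instead.
5. Fix half of each group in 1% paraformaldehyde for 10 minutes, quench with 100 mM glycine and wash well. Use a separate plate to keep fumes off live cells.
6. Add 300 µL of platelets per well for 30 minutes at 37°C, wash gently three times, and image five preset fields per well.

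If activation raises binding equally in live and fixed wells, the cells probably need only present the right surface. More binding on live cells suggests an ongoing contribution, although fixation can also damage receptors. Check that by pretreating live cells with BAPTA-AM after activation to blunt calcium signalling, washing before adding platelets. Fixation can also make endothelium stickier. That may not apply to platelets, so compare your resting wells, and rely on the BAPTA-AM comparison if the fixed ones bind more.

Take a phase image of every field and count only platelets on cells, because they stick avidly to matrix in gaps. Expect little binding at rest, and include thrombin-activated platelets as a positive control. Pilot one plate to settle your washing, then repeat with three donors.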